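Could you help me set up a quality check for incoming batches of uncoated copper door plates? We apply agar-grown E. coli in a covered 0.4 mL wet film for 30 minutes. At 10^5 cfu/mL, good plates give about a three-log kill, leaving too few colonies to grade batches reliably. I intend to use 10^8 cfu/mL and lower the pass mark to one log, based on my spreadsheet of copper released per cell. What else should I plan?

That pass mark could approve plates leaving a hundred times too many survivors. Copper-per-cell calculations can badly overpredict protection on solid metal, where E. coli's log reduction appears largely independent of density. Provisionally keep expecting three logs, which leaves 10^8 × 0.4 × 10^(−3) = 40,000 survivors. Above all, retain the 30 minutes and the agar growth, because liquid cultures are tougher. The evidence is modest and labs differ, so before setting the mark, test good plates at low, middle and high densities simultaneously, with three independent cultures and inert controls.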